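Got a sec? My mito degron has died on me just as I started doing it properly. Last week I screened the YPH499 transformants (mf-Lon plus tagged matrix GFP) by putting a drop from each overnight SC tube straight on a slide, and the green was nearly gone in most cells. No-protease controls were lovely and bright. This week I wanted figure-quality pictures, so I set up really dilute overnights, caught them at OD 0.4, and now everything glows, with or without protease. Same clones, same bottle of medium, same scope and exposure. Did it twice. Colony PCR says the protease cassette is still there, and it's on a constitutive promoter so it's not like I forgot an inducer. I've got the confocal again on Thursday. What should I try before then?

My bet is adenine, and your clones are fine. YPH499 is ade2, and in ade2 cells even constitutive mf-Lon clears its target only once adenine runs low and growth slows. Last week's dense overnights had probably exhausted it, whereas at OD 0.4 there's plenty left. Strains may differ, so check yours.

Tonight, repeat the original overnights (16 to 18 hours) with no-protease controls. Tomorrow, compare them with log cultures, and wash some log cells into SC with 1% glucose and 0 to 2 mg/L adenine at about OD 3, keeping a control at 50 mg/L. Image at four hours, eight hours and next morning. If even the dense cultures stay bright, blot for mf-Lon and GFP, and try other transformants.

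For Thursday, use the earliest condition that works and report it, with dense overnights as backup. Bring a GFP-free control, since adenine-starved ade2 vacuoles fluoresce. Don't suppress that with extra adenine, which blocks degradation.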